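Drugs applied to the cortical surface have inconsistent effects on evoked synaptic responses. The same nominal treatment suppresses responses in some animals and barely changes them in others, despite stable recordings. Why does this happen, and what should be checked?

The likeliest cause is variable drug delivery to the synapses. The concentration at depth can be far below what you apply, and a stable recording says nothing about access. Check these in order:

1. Surface barriers may differ. Residual dura, clot and agar all slow entry, so open the dura consistently, rinse, and standardise any covering.
2. The drug may be diluted or leaking away. Use a sealed well, remove existing fluid, add a fixed volume and refresh it regularly.
3. Depth and waiting time may vary. Diffusion time rises with distance squared, so deep synapses can take 30 minutes or much longer. Plot suppression against depth and time in your existing data.
4. The solution may be at fault. See whether failures cluster by batch, check pH and solubility, and use fresh aliquots.
5. The responses themselves may differ. Strong stimulation can mask partial block, and anaesthetic depth changes the polysynaptic contribution, so use submaximal stimuli and monitor brain state. If you are using TTX with strong optogenetic stimulation of axons, direct inputs can persist while indirect ones vanish, so judge the block by loss of spikes to current injection.

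The quickest test is to take an animal in which the drug has failed and pressure-eject the same solution near the recording site, with a vehicle control. Suppression points to poor access. If nothing changes, try fresh stock before concluding that the response is insensitive.

For targets deeper than a few hundred micrometres, I would switch to local delivery if surface application remains unreliable.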